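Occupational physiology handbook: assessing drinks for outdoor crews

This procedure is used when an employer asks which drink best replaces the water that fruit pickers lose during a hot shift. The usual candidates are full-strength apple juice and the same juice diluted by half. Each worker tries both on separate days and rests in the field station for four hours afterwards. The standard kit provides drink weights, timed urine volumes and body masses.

1. Match the water supplied, taking it as drink mass minus solids. Equal servings of these drinks contain unequal water.
2. Weigh every stool separately from urine on both days, and note its consistency. This step matters most. Fructose and sorbitol in apple juice can escape absorption and hold water in the bowel, so urine alone may flatter the undiluted juice.
3. Measure breath hydrogen at baseline and half-hourly, after a day of meals low in fermentable carbohydrate. A rise above 10–20 ppm suggests malabsorption even without symptoms, although it cannot tell you how much water was lost.
4. Subtract urine, stool water, and estimated sweat and respiratory losses from water consumed. Take stool water as 75% and then 90% of stool mass, because its true share is unknown without drying. If the better drink changes, name no winner.
5. Plot each worker's paired balances, entering zero stool where none was passed. One or two bouts of diarrhoea can drive the average.
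6. Telephone the next morning about loose stools, since fluid still in the gut at the last weighing looks like retained water.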